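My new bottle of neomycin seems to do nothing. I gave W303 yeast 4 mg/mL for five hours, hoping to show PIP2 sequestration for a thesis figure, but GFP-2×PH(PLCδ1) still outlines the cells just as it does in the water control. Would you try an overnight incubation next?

Lower PIP2 partway first, because at normal levels the probe probably outcompetes even perfectly good neomycin. Induce myristoylated p110α with 2% galactose for five hours, checking that this alone gives intermediate labeling. Run active and kinase-dead strains, both free of kanMX, with and without drug. Sequestration predicts a larger fall in the percentage of outlined cells with active enzyme. Then check whether neomycin preferentially inhibits probe-free cells expressing the milder, soluble p110α, against kinase-dead cells on the same plate. Excluding depletion still takes a total PIP2 measurement.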